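Dear student,

Glance at a blot of fractionated cells and you might decide that the regulator YAP1 hardly binds chromatin. In fact it lets go during lysis and washing, while tightly bound histones stay put and make the preparation look sound.

Similarly, some mitochondrial complexes emerge from fixed cells as single subunits, probably because too few crosslinks protect them from the extracting detergent. In both cases, getting the material out undoes its frailest associations. Now to your project.

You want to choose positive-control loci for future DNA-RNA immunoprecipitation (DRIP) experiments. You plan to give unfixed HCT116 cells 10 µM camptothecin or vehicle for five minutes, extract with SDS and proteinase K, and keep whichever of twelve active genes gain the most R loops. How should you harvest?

Your hybrids, like YAP1 and those subunits, must outlast extraction to be counted, and whatever comes loose will seem never to have existed. Camptothecin traps topoisomerase I on cut DNA. SDS denatures the enzyme there, leaving permanent nicks that probably let nearby hybrids unwind. Vehicle samples have few nicks and, like the histones, give no warning. You could discard your best loci.

Crosslinking protects YAP1, but your cells are unfixed, so let the enzyme reseal the DNA before lysis. Aspirate the drug, rinse with warm PBS, and give every dish 15 minutes in drug-free medium at 37°C. Then add lysis buffer and scrape. Pilot this against immediate lysis at a few genes, expecting larger gains after recovery.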